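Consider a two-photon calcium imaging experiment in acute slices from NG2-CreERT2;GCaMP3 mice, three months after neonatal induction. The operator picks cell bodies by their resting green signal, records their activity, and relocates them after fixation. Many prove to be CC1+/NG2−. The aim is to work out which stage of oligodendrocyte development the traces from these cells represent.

A trace exists only if its cell was visible. Let m be the myelinating fraction of labeled CC1+/NG2− cells, and r their chance of detection relative to differentiating cells. Their share of these traces is then rm/(rm + 1 − m).

Because GCaMP3 dims with maturation, r is small, and that share can be low even when myelinating cells predominate. Therefore, classify these fluorescence-selected cells as differentiating, putatively premyelinating, unless their processes join sheaths containing myelin basic protein.

The dimming is known only qualitatively. Gauge r by comparing live visibility with anti-GFP staining at each stage.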